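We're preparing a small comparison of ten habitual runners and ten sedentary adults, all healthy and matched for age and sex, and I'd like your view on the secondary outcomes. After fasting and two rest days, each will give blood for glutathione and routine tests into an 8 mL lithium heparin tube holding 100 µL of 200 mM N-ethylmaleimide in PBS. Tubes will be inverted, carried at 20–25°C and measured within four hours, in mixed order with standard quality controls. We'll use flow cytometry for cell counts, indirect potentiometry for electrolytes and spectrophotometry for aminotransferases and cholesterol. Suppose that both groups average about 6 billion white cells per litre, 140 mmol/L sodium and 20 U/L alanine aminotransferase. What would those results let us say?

I start from the fact that routine analysers assume intact cells, active enzymes and undiluted plasma, so I want to know whether N-ethylmaleimide spoils any of those. The final concentration is about 2.5 mM, and it enters red cells quickly. There it meets roughly 1 mM glutathione and several millimolar reactive haemoglobin thiol, expressed per volume of blood, so little should remain free to attack assay reagents.

White cells needn't be metabolically normal to be counted, and I wouldn't expect appreciable loss in four hours. Sodium electrodes and cholesterol assays should also cope. Alanine aminotransferase has cysteines, so I can't exclude some inhibition, but the reagent is rapidly scavenged and 20 U/L is what I'd expect in healthy, rested adults. I'd be more careful with potassium, because N-ethylmaleimide promotes its loss from red cells, and with platelets, which can clump in heparin. Neither undermines the three results you quote.

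Then I consider dilution, which is about 1.2% for blood and roughly 2% for plasma in a full tube. That is small and shared by both groups, and PBS contains nearly as much sodium as plasma anyway.

I'd take these results as ordinary healthy values, with no evident difference between rested runners and sedentary adults in white count, sodium or alanine aminotransferase. Report the differences with confidence intervals and state the additive. Ten per group won't establish equivalence, and the results say nothing about glutathione status. Claiming that the additive has no effect would require paired tubes without it.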